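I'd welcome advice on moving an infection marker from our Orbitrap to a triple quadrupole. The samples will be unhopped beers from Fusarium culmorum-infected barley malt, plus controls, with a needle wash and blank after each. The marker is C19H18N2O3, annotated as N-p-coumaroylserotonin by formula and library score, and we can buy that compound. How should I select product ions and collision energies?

Carryover is what people usually ask about first, but your washes and blanks take care of that. What concerns me is identification by properties that close relatives share. Such evidence collapses several candidates into one, usually the best known. A phage stock can look uniform in density and shape, for example, until sequencing shows that it holds two different phages.

Formula and overall spectral score are your density and shape. Neither reliably tells you which side of an amide carries an oxygen, yet your product ion depends on exactly that. Optimising on the purchased compound could leave you with a method that reports nothing in infected beer.

The acyl fragment settles it. Coumaroylserotonin gives 147.044, but the marker in this kind of beer gives cinnamoyl at 131.050, leaving the extra oxygen on the amine half. Its rise alongside serotonin doesn't change that.

Other cultivars and fungal isolates may differ, so first confirm the ion in your Orbitrap spectra. Then ramp collision energy for 323.1 → 131.05 using infected-beer extract, and try 103.05 and 77.04 as qualifiers. Use the standard as a spike, monitored at 147.04, to demonstrate a separate peak. Accept the method once your signal matches the untargeted feature and exceeds that in controls.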